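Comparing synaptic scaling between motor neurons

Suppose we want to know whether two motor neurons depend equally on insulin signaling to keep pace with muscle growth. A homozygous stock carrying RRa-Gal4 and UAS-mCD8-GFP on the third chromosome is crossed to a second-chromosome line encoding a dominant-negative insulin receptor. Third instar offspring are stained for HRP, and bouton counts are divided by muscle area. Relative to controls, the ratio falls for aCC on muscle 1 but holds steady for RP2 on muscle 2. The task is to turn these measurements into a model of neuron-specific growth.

Before modeling a difference in sensitivity, establish that both neurons received the manipulation. These offspring inherited one driver-GFP chromosome, which in third instars labels essentially only aCC. Two copies add RP2, with terminals on muscles 2, 9 and 10. The unchanged ratio may therefore describe a barely targeted cell. Treat the existing experiment as a test of aCC and repeat the comparison as follows, writing D for the driver-GFP chromosome and U for the effector.

1. Use double balancers to build U/U; D/D. Cross it to D/D to obtain U/+; D/D larvae. An effector on chromosome III would instead have to be recombined onto D in females, with all transgenes confirmed before crossing to D/D.
2. If either parent remains balanced, select larvae using Tubby or a fluorescent marker. Avoid an unmarked backcross, in which only a quarter of the offspring have both an unlinked U and two copies of D.
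3. Raise D/D controls without the effector alongside them. Muscles 9 and 10 cannot serve as untargeted controls at this dosage.
4. Stain a pilot batch for GFP and HRP at the intended stage and temperature. Find RP2 posterior to aCC in the nerve cord, and record the fraction of hemisegments with labeled terminals on each muscle.
5. Confirm effector expression in each neuron separately. Count only boutons traceable to that neuron, since these muscles have several inputs.
6. Express each neuron's boutons per muscle area relative to its own matched control, and base the model on those values.

The dosage effect rests on qualitative imaging of one stock, and results from other laboratories are mixed, so include single-copy larvae in the pilot. Missing GFP does not exclude weak Gal4 activity, because reporter dosage changes too. A single copy can also act in both neurons in embryos and first instars.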